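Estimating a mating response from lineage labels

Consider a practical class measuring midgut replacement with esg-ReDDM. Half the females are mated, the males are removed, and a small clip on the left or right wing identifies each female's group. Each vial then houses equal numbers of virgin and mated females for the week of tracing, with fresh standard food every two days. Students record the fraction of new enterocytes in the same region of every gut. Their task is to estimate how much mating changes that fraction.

Before comparing the groups, ask whether they experienced the same food surface. When virgins are housed by themselves, their vials can develop microbial slime, apparently for lack of burrowing larvae. This stimulates renewal in the controls and can mask the effect of mating. In this class, both kinds of female share every vial and feed from the same surface, among the mated females' offspring. No separate virgin environment exists, so the standard recipe and an ordinary paired analysis are appropriate.

For each vial, calculate the mean fraction of new enterocytes in mated females and the corresponding mean in virgins. Take the natural logarithm of their ratio. Average these values across vials and construct a t interval, using one fewer degrees of freedom than there are vials. Exponentiate the mean and its limits to obtain the fold change and its confidence interval. Present the absolute fractions as well, joining the two values from each vial with a line. The ratio can be read as the effect of mating under the class's conditions.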